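Someone mapping brain blood flow would naturally assume that cerebrospinal fluid gives no signal. It isn't blood, after all. But magnetically labelled water does reach it, and a fit that forbids this hands the signal to nearby grey matter, inflating its flow. Pin one part of a model wrongly, and another part moves.

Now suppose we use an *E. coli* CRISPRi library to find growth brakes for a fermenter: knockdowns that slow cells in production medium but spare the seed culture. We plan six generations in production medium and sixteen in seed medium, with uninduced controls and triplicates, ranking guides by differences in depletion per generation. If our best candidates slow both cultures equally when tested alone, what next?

Ask what we pinned. We declared that every generation adds the same depletion. Any levelling off is our overlooked fluid, and the difference between media is our grey matter. A guide that stalls at −6 in both scores −1 in production and about −0.4 in seed medium. It looks like a perfect brake, and it's probably bad everywhere.

Fold changes needn't scale linearly, so before cloning more candidates, plot the long screen against the short. The imager can add a fluid term, but our curve has no known formula, so we take it from the library. If the plot bends, add culture generations to each log2 fold change to estimate strain doublings. Align those across induced samples with cyclic LOESS, which assumes most guides behave alike in both media. Convert back to counts and test the interaction. Set aside guides at the count floor in both screens, and retest the new leaders individually.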